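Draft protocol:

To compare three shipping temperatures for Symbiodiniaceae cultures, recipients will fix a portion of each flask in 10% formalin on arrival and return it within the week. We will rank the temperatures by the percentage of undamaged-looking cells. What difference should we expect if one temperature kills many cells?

Comments:

The draft assumes that preservation leaves only appearance to measure, but detectable features often outlive the specimen. Spiders stored for years in 95% ethanol can still yield sequenceable RNA, probably protected by dehydration. Here, the overlooked survivor is dye exclusion. Because dead cells can look undamaged, expect your ranking to understate the difference, or even miss it.

Symbionts fixed alive reportedly stay golden-brown in trypan blue, while those already dead turn blue. The evidence is limited, so proceed as follows.

1. Fix healthy and heat-killed controls, and store them as long as the samples.
2. Stain everything for five minutes with two parts 0.4% trypan blue to three parts suspension.
3. If the controls separate, rank the temperatures by brown/(brown + blue).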